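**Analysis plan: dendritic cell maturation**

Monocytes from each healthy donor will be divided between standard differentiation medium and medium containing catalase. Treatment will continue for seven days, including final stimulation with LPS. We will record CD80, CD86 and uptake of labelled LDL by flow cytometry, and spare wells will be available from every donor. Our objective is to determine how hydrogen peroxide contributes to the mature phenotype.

Catalase treatment will not be taken to mean low intracellular oxidants. Over days, cells may increase their own production, so the internal signal can rise as medium peroxide falls. Evidence for this is limited, and we will establish the direction ourselves.

**Measurements.** On days one and seven, we will measure supernatant H₂O₂ with Amplex UltraRed and peroxidase, and CellROX in cells from the same wells. Each donor's CellROX ratio will be (treated median − treated unstained median)/(control median − control unstained median). Only the supernatant will determine whether scavenging succeeded.

**Deciding comparison.** Both arms will receive vehicle, MitoQ or DPI, titrated around 20 nM and 10 µM respectively to lower the signal while preserving viability. We will estimate the within-donor catalase effect under each. Reversal will implicate increased intracellular oxidants, whereas mimicry or enhancement will suggest oxidant loss.

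**Supporting checks.** We will block LDL uptake and remeasure oxidants to assess feedback. Glutathione peroxidase, inactivated catalase and endotoxin testing will address specificity.

**Reporting.** We will refer to an "intracellular oxidant signal", because these reagents establish neither species nor source.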